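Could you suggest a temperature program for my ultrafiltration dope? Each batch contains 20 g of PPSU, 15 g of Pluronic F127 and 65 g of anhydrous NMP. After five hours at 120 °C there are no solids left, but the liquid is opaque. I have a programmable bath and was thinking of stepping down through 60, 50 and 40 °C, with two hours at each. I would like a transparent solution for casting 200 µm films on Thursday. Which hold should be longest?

Skip all three and clear the dope at about −16 °C. Heat drives these components apart, and at your composition they form two phases all the way from 20 °C to the boiling point of NMP. Your ramp never leaves that range.

On Tuesday, dissolve as before and degas the closed flask at 60 °C for about 12 hours. That is the last heat it should receive.

On Wednesday, cool it to ambient, gently stir in any layers, and put it sealed in the freezer. It may gel, which is acceptable. Overnight is a starting guess, since no minimum hold is known.

On Thursday, give the unopened flask a few hours to reach 20–25 °C unaided. If the dope is transparent, smooth and free of lumps, cast straight away with unheated glass and blade. If haze lingers, extend the chilling.

The dope stays clear for a while only because demixing restarts slowly, so do not warm it for easier spreading. Its working life is uncertain, so keep a spare vial and note when it clouds.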